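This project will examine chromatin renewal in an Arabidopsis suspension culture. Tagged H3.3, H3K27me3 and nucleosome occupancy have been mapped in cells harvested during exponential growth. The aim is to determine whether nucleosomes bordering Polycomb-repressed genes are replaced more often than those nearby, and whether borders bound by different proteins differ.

An H3.3 profile arises from both variant choice at deposition and subsequent retention, so a peak need not mean rapid replacement. In Drosophila cells, low-salt H3.3 accompanies elevated turnover at GAGA factor sites but locally reduced turnover at dCTCF-bound H3K27me3 boundaries. That evidence covers one cell line and cannot predict plants.

We will therefore metabolically label new histones in our culture. For each border class separately, we will compare labeling at the H3.3 summit with flanking chromatin, accounting for occupancy. Labeling will determine the direction, and classes lacking it will receive no turnover claim.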